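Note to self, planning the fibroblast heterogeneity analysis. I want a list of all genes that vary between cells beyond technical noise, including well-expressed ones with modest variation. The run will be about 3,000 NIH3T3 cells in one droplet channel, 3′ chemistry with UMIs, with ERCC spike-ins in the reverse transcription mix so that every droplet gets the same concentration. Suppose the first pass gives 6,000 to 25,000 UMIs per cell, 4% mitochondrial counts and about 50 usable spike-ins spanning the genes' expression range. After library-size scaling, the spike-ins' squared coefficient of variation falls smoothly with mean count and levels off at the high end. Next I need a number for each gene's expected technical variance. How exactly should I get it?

With 3,000 cells and fifty spike-ins spanning the expression range, fitting a smooth curve would be easy. Before treating it as technical noise, though, follow what happens to a spike-in count during scaling.

Every droplet receives the same spike-in concentration, whatever the size of its cell. You then divide by a library size that ranges about fourfold, partly because cells contain different amounts of RNA. For an endogenous gene, that division removes variation in RNA content. For a spike-in, it introduces that variation. Differences in droplet volume can add more. Both contribute a roughly constant squared coefficient of variation, which would produce just the plateau you describe.

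That plateau is therefore likely to overstate the noise in your genes, although results differ between labs on whether spike-ins are noisier than endogenous genes. It matters little at low counts, where sampling dominates, but it would hide the well-expressed, modestly variable genes you want. A trend fitted to the genes themselves would also absorb real variation that many of them share.

Is anything else likely to require a large noise floor? UMIs remove most amplification noise, one channel leaves no between-channel batch effect, and 4% mitochondrial counts gives little reason to suspect widespread damage. Cell cycle differences are biological and belong on your list. What remains is mainly molecule sampling, which should be close to Poisson.

I would calculate the variance directly. Define each cell's size factor as its endogenous UMI total divided by the average total, and divide its counts by that factor. Each gene's expected technical variance is then its mean scaled count multiplied by the average, across cells, of the reciprocal size factor. Compare the observed variance with Poisson simulations using those same factors, controlling the false discovery rate. As the one check, rescale the spike-ins by their own total and see whether the plateau largely collapses towards the sampling expectation. I am confident the original curve is the wrong baseline, and reasonably sure that Poisson sampling will come close to the right one.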